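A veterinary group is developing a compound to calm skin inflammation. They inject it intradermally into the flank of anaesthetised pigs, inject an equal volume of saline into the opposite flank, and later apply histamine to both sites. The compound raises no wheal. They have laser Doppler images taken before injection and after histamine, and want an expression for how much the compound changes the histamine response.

Image compound and saline sites without histamine first, at matching delays. The need follows from what contributes to each flare.

Define area as pixel area times the number of contiguous pixels above the pre-injection mean plus two standard deviations. Needle and fluid contribute S, the formulation adds D, histamine adds H, and the compound changes histamine's contribution by I. Assuming additivity, the four conditions give:

- Saline alone gives A = S.
- Compound alone gives B = S + D.
- Saline with histamine gives C = S + H.
- Compound with histamine gives E = S + D + H + I.

The obvious comparison, E − C, equals D + I, so the compound's own dilation could conceal inhibition. Removing it gives I = (E − C) − (B − A), calculated within each animal. Overlapping areas may not add, making this approximate.

Absence of wheal or itch cannot establish that D is zero. In human forearms, 100 µl of saline produces roughly 3 cm², and 1 mg furosemide about doubles it without either sign. Even human findings are mixed, so measure S and D afresh for pigs and this compound.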